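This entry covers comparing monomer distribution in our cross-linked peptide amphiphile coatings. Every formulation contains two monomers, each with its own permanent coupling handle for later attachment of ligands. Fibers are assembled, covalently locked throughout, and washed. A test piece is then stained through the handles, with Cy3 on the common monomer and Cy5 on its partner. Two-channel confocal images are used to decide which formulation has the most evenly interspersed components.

The signals in these images come from dyes attached to monomers whose positions were already fixed. That timing determines the analysis. When dye conjugates take part in assembly, exchanging Cy3 for Cy5 can alter the mean and distribution of cross-correlation, even at 5 mol% far from the β-sheet segment. Such experiments need both assignments and a ranking based on label-free circular dichroism and hydrogen/deuterium exchange. Here the fibers form without dyes and cannot rearrange during staining, and the handles belong to the finished coating. One assignment and the standard comparison are therefore appropriate.

1. Stain and wash all test pieces identically, and include unstained and singly stained pieces. These reveal background and leakage between channels, which can imitate overlap.

2. Register the channels with multicolor beads, because a small offset can lower the correlation of a well-mixed fiber.

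3. Acquire every image with the same pixel size and settings, avoiding saturation. Confirm that both channels are well above background, since noise pulls correlations toward zero.

4. Trace isolated fibers and extract both corrected intensity profiles. Exclude crossings and bundles, which brighten both channels together regardless of mixing.

5. Subtract each profile's own mean to obtain u and v, then calculate C = Σuv / √(Σu² × Σv²) along the fiber. Normalizing removes differences in overall brightness. Count single-color fibers separately, because they indicate self-sorting.

6. Repeat with independent preparations and plot each formulation's distribution. Estimate uncertainty from preparation means, since fibers on one piece share a history.

7. Rank formulations by mean C, treating differences within that uncertainty as ties. Inspect the profiles as well, because two nearly flat signals can score low despite even coverage.

8. Report the order together with the optical resolution. Domains smaller than that limit will not be distinguished from mixed material.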